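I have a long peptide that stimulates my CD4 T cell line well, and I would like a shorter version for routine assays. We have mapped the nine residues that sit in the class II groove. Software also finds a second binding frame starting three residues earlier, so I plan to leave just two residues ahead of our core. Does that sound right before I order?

Keep four native residues ahead of the core, even though that retains the other frame's first anchor. The outer two can add severalfold to potency, glycines only partly replace them, and cutting them may cost more than competition does. This default rests mainly on one epitope, so check yours. Titrate the parent alongside versions with four, three and two flanking residues, plus a four-residue flank with its outer two changed to glycine. Hold the C-terminus and terminal chemistry constant. Go shorter only if both EC50 and maximal response survive repeated testing.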